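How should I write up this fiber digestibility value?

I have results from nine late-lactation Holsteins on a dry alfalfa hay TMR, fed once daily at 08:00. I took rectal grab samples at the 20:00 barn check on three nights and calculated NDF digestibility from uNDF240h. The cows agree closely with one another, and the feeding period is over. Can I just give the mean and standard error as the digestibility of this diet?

**Best answer:** Label it as a 12-hour value, because it probably sits near the daily maximum. Under your feeding system, fecal uNDF240h is generally lowest 0–4 hours after delivery and peaks around 12 hours. Look at where it enters the equation, with everything on a dry matter basis:

Digestibility (%) = 100 × [1 − (diet marker / fecal marker) × (fecal NDF / diet NDF)]

The marker rises proportionally more than fecal NDF, which pushes your answer upward. Your cows all share that timing, so their agreement and your standard error cannot reveal the problem.

I would write, "Feces were collected 12 hours after feeding, and daily mean digestibility was probably somewhat lower." Think in terms of one to three percentage points, but don't subtract anything, since that range is rough and the evidence is sparse.

Next time, sample for three days at 16:00, which is hour 8, or average samples from 20:00 and the following 08:00 feeding. You can verify either choice in a few cows against composites of samples taken every 2–3 hours, day and night.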